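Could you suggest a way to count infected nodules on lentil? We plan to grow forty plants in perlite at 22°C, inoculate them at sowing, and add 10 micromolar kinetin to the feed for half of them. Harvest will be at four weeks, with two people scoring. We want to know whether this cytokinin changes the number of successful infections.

The customary answer is to halve each nodule and look for pink. But that sign earned its reputation on untreated roots, and your hormone may add another kind of object, a bacteria-free swelling called a pseudonodule. A sign is only known to exclude the things it was tried against, and any newcomer that shares it gets counted too. The dye QUMA-1, for instance, picks out folded RNA in human cells, yet in malaria parasites much of its glow comes from DNA.

If your pseudonodules turn pink, only the kinetin counts will be padded, and you could miss an inhibition. Chickpea given the cytokinin benzylaminopurine can make pseudonodules with pink centres and peripheral vascular bundles but no rhizobia. The evidence is thin and confined to chickpea, so for lentil with kinetin this is only a suspicion.

To settle it, grow uninoculated kinetin-treated plants and inoculated solvent-treated plants as references, plus uninoculated solvent controls to reveal contamination. Cut central 100 micrometre sections from reference and experimental structures, pink ones included, and stain with 0.05% toluidine blue at pH 4.4. Large central cells with dark purple contents mean infection, whereas stained walls alone do not. Score from those cells unless your sections show that colour tracks them.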